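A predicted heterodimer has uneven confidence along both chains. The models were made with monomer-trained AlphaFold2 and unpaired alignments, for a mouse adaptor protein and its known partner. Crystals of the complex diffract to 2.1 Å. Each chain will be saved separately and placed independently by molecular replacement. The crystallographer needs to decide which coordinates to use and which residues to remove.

Choose and trim each chain by its pLDDT. A search model needs an accurate fold, and pLDDT is the standard guide to that.

A different score is called for when the predicted arrangement of the chains is itself the result. Monomer-trained AlphaFold2 often folds both partners well while docking them wrongly, and interface energy after constrained relaxation then tends to identify near-native poses better than confidence does. Reports on that advantage vary between laboratories, so anyone relying on it should test it on solved complexes. Here, however, the chains are placed independently. The predicted pose is thrown away and the diffraction data supply the real one, so a docking error cannot carry through. Prepare the models as usual.

1. Split the predictions into chains, and take the copy of each protein with the best pLDDT across its folded region. The two may come from different predictions.
2. Delete residues with pLDDT below about 70, along with any short, isolated fragments left behind.
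3. Examine PAE within each chain. If the relative positions of its domains are uncertain, make them separate search models.
4. Convert the pLDDT values in the B-factor column to estimated B factors, for example with phenix.process_predicted_model. Otherwise, the most reliable atoms may receive the least weight.
5. Estimate the number of copies in the asymmetric unit, then search in Phaser, normally starting with the largest component.
6. Look for a translation function Z-score above about 8, sensible packing and a log-likelihood gain that rises as components are added.
7. Refine, check that R-free falls, and rebuild omitted loops only where density supports them.

If the search fails, recheck the space group, trim further or try smaller domains.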